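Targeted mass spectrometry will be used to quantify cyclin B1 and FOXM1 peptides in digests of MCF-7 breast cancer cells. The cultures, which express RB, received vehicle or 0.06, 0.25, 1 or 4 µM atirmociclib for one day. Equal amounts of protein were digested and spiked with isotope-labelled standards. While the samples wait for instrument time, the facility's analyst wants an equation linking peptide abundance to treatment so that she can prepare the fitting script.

A digest pools cells, so approximately:

signal = a·f(G1) + b·f(S) + c·f(G2/M).

Each f is a phase fraction, and for these proteins the abundance c greatly exceeds a. CDK4 inhibition raises f(G1), lowering the signal. However, atirmociclib's several-hundred-fold selectivity over CDK1 and CDK2 may run out at 4 µM, raising f(G2/M) and the signal with it.

The script should therefore allow a trough and partial rebound, which a falling sigmoid would hide. The mechanism remains unproven, so check high doses for G2/M accumulation, continued growth inhibition and activity in RB-deficient cells.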